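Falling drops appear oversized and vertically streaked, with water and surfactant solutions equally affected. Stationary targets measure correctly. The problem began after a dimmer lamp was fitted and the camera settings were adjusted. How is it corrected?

Shorten the exposure time. This is almost certainly motion blur from a longer exposure chosen to compensate for the dimmer lamp. Each drop moves while the shutter is open, so it stretches vertically whatever the liquid, while stationary targets stay accurate.

Turn off automatic exposure and keep travel below about one pixel per exposure. The limit is the image scale divided by drop speed, so 40 micrometres per pixel at 2 m/s allows 20 microseconds. Raising the frame rate helps only if it also shortens the exposure.

To recover brightness, refit the original lamp type or move the present one closer, directly behind the drops with a thin diffuser. Opening the aperture or adding gain also works, at the cost of depth of field or noise. If the camera cannot expose briefly enough, use a synchronised LED strobe in a darkened room, so that the pulse length sets the exposure.

Confirm the correction by halving the exposure again, which should leave the measured height unchanged. Any remaining stretch suggests real drop oscillation or a rolling shutter, which call for measuring farther below the nozzle or using a global shutter, respectively.

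For existing recordings, horizontal width gives an approximate diameter for nearly spherical drops, but repeat any runs that need accurate sizes.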